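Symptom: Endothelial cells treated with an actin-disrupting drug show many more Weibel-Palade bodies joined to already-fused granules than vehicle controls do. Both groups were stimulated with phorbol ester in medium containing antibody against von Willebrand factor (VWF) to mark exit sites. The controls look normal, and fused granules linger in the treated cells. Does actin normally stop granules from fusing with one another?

Suspect the drug and antibody together. Actin disruption alone leaves fused granules open for minutes without increasing cumulative fusion, so lingering is not the explanation. Adding antibody traps cargo, which probably stalls clathrin-mediated membrane retrieval. Antibody alone does little, so normal controls offer no reassurance.

Repeat drug and vehicle, each with and without antibody during stimulation. Label external VWF after fixation, without permeabilising, and score the fraction of fused granules touching another in serial sections. Drug minus vehicle without antibody is the drug's own effect. Subtract that from the difference with antibody to obtain the interaction.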